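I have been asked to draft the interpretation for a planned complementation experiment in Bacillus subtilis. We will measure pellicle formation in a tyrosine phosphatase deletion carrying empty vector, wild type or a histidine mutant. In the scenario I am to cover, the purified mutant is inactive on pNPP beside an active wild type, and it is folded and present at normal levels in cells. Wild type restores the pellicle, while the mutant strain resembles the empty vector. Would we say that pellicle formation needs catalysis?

My first thought is how much weight the pNPP result has to bear. I know that a mutant can look dead on that substrate and still work on its partner kinase, as Php1 H64A does in vitro. That causes trouble when the mutant rescues, because leftover catalysis could then be credited to a scaffolding function.

Here the mutant does not rescue. Even if it retained some activity on its natural target, that activity would evidently be too little to restore the pellicle. There is no rescue for hidden activity to explain, so I do not need a kinase dephosphorylation assay to interpret this outcome.

The ordinary alternative explanation for a failed rescue is that the protein is missing or misfolded. The scenario covers both. It also has wild type restoring the phenotype, which ties the defect to this gene and shows that the expression system works. The active wild-type protein in the pNPP assay tells me that the mutant's blank reading is not just the result of a bad buffer.

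That leaves the usual analysis. First I will score pellicles from independent cultures of all three strains, grown in the same medium for the same time. Next I will compare each complemented strain with the empty vector, and the mutant directly with wild type, showing the spread among cultures. Beside that panel I will place the evidence for abundance and folding. Last I will show the pNPP rates for equal amounts of the two proteins, with the no-enzyme background subtracted.

I will describe the protein as inactive on pNPP, since that is what we will have measured. For this outcome, the draft will conclude that pellicle formation probably requires the phosphatase's catalytic activity.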